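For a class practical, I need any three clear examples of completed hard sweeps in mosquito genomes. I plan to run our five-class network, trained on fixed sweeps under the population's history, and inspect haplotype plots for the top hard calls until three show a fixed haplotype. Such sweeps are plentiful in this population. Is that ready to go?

Your detector knows one form of sweep, and narrow detectors can lose the others, much as an antiserum against a protein's end can miss a version tagged there. Here, centred partial hard sweeps may be labelled mostly linked, and rarely soft, probably because they look like flanks. Partial classes with linked counterparts can restore most of them at little cost. Labs' findings vary, so check that by simulation if you ever need a census.

But those omissions matter only when you want completeness or interpret a linked call. You want any three finished sweeps, and your plots already exclude unfinished ones. Run the network as planned, and take the first three that qualify.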